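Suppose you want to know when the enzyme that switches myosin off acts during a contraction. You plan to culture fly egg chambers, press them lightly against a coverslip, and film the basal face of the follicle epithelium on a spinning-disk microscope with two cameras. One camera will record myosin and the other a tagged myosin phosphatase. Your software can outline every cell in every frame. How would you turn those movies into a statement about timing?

Each point on an intensity trace is an average over pixels you chose, and here that choice decides the answer. Choose the entire basal outline, and myosin pulses while the phosphatase barely moves. Choose the spot where myosin gathers, and the phosphatase rises and falls with the same period, about a minute behind. Why should the larger average miss it? My best guess is that the rest of the surface gives up what the spot gains, though a small draw on the cytoplasm could also do it.

So take two measurements. Use the myosin channel to place a small box on the medial patch, hold it still relative to the cell, and read both channels from it. Then read both from the full outline and plot them alongside.

For timing, you can correct bleaching, divide each trace by its mean, and find the shift τ that maximizes corr[myosin(t), phosphatase(t + τ)]. A positive shift puts the phosphatase second. Show both scales in your figure, and quote the delay from the box.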